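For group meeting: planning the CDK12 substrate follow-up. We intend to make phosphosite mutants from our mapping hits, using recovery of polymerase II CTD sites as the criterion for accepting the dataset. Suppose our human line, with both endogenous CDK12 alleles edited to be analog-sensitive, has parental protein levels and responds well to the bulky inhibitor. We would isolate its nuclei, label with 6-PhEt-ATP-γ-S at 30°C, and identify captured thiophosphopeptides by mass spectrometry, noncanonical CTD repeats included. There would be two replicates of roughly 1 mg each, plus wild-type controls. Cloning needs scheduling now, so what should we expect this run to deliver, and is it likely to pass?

Normal protein levels and a good inhibitor response show that the edited kinase is present and its pocket is enlarged. They do not show that it efficiently transfers thiophosphate from 6-PhEt-ATP-γ-S. An inhibitor only has to bind, whereas the nucleotide must be positioned for catalysis. The gatekeeper substitution can itself reduce activity, and the sulfur that provides the capture handle also slows transfer considerably for many kinases.

Nuclear isolation should retain much of the chromatin-associated CDK12, so losing the enzyme is a smaller concern. However, it also removes the nucleotides that sustain elongation. The kinase is left beside stalled polymerases whose CTDs are already partly phosphorylated, with little fresh substrate arriving. Wild-type controls will identify background labeling but cannot strengthen a weak signal.

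Digestion then determines which sites are visible. Assuming trypsin is used, the consensus repeats remain in a fragment too large for routine identification. Lysines in the distal repeats do provide usable peptides, so including noncanonical repeats makes recovery possible. Even so, those peptides are repetitive and variably modified, which divides a small signal among many forms. Capture and oxidative release add losses, and cysteine-containing peptides from other substrates tend to stay on the beads. Roughly 1 mg per replicate leaves little margin for all this.

The likeliest result is a short, background-heavy list with few reproducible CDK12-specific sites and no convincing CTD recovery. Failure of the criterion seems more likely than not, although the unmeasured analog turnover limits confidence, and failure would not mean that CDK12 ignores the CTD.

Mutant cloning should therefore stay unscheduled for now. First, label a small batch of edited and wild-type nuclei, alkylate with p-nitrobenzyl mesylate, and blot immunoprecipitated RPB1 for thiophosphate ester. A strong signal specific to the edited line would justify the mass spectrometry run.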